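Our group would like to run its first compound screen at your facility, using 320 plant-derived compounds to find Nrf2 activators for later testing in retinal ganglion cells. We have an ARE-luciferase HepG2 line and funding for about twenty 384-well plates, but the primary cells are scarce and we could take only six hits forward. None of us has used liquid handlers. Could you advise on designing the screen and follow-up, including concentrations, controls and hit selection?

I'd screen all 320 compounds at 2, 10 and 30 µM in duplicate, then choose your six on the gap between activity and toxicity. The library fits on one plate with 64 wells left for controls. Allow three plates for practice and optimisation, six for the screen, six for dose responses, two for counterscreens and three spare.

Start with about 8,000 cells in 40 µl in white plates, dose the next day and read 16 to 24 hours later. Keep DMSO constant at 0.3% or less. Each plate needs 32 vehicle wells, 16 with a strong positive (5 to 10 µM sulforaphane), and 16 split between a weak positive and blanks. Aim for a Z′ of at least 0.5 before starting. A fluorescent viability assay such as CellTiter-Fluor can be read before luciferase in the same wells.

Have facility staff program the transfers and rehearse with you using dye, and agree the source plate format before preparing 10 mM stocks. HepG2 cells clump, so strain them before dispensing, and rest plates for 30 minutes at room temperature to reduce edge effects.

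Call hits when both replicates exceed twofold induction and three robust standard deviations above that plate's vehicle, with viability over 80%. Retest the best 20 to 30 at eight concentrations in duplicate. Counterscreen against constitutive luciferase, because some plant compounds stabilise the enzyme and mimic activation. Then confirm about ten from fresh powder by NQO1 and GCLM qPCR, ideally with Nrf2 knockdown.

Favour chemically varied compounds that work at least tenfold below their toxic dose, as the brightest hits are often indiscriminate electrophiles. An electrophile that HepG2 tolerates can still stress neurons, possibly enough to cancel Nrf2's benefit. If you can get cortical neurons, give them your ten for 8 hours at doses matched for NQO1 induction in HepG2, and prefer those that raise the stress gene Jun least by qPCR. The ranking may differ in ganglion cells, so check survival there too.

HepG2 metabolism differs from retinal metabolism, and neurons often respond weakly through Nrf2, so try the shortlist in mixed retinal cultures if you can. Test sulforaphane on your ganglion cells, alongside 5 to 250 nM CDDO-TFEA as a potentially gentler activator, before committing all six at three doses each. If neither does anything there, use a glial co-culture or retinal explants, since protection may come through glia.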